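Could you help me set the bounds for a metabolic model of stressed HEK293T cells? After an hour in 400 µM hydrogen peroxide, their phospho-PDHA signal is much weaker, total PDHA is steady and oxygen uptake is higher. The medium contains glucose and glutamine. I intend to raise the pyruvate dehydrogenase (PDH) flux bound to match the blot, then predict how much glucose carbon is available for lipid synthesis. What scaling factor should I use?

The blot cannot supply that factor, and your bound probably needs to go down. Peroxide reversibly oxidizes Cys488, Cys586 and Cys618 of DLAT, the E2 subunit, which can inhibit even dephosphorylated PDH. Your extra oxygen uptake may come from glutamine, so the proposed model could credit the wrong fuel.

Build the constraint from new measurements, matching the original cell density and timing.

1. Isolate mitochondria with phosphatase inhibitors and assay PDH, avoiding reductants that could reactivate it. Normalize to protein, then divide treated activity by control activity. Use that fraction as your starting estimate of relative capacity.
2. Feed carbon-13 glucose for five to ten minutes and divide labeled citrate by labeled pyruvate. This gives a relative check on flux in living cells.
3. Repeat the oxygen measurements with and without a glutaminase inhibitor. If peroxide lowers respiration once glutaminase is blocked, assign the increase to glutamine use.

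Not every laboratory finds this inhibition, so confirm it in your cultures before running the lipid predictions.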